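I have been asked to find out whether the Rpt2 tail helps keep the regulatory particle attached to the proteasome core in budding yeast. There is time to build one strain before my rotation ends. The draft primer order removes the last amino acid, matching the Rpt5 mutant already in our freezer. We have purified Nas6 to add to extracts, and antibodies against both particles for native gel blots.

I should change that order to delete all three HbYX residues. Losing one residue makes Rpt3 or Rpt5 mutants sensitive to Nas6, but the equivalent Rpt2 mutant stays assembled even though its tail contributes. My only strain would give an ambiguous negative. The full deletion is viable and leaves enough 26S to assay. I will treat mutant and wild-type extracts with 0, 0.1 and 1 µM Nas6 in ATP, looking for fewer doubly capped particles and more free regulatory particle. I expect a weaker response than Rpt5 gives.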